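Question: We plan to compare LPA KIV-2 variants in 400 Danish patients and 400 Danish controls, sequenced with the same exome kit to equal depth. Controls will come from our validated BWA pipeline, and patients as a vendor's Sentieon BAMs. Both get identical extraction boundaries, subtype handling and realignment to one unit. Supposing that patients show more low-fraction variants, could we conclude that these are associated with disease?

Best answer: Unequal coverage is the usual objection, but your kit and depth match. What differs is how each group's data are selected before the shared analysis begins. Identical final steps make groups comparable only if equivalent material reaches them, since any bias in admission is carried through.

Your admission step is the genome alignment, which apportions reads between KIV-2 and nearly identical neighbouring kringles. Neighbours' reads that get in appear as low-fraction variants, while genuine reads left outside are lost. Because pipeline coincides exactly with diagnosis, your excess could be entirely computational.

So you could not claim an association. Single-unit realignment preserves the first alignment's mistakes, and although Sentieon reimplements BWA-MEM, a vendor's output need not match yours. Software, settings or reference could each contribute. Group the complete patient BAMs by read name, convert them to paired FASTQ, and remap to the whole genome with exactly the aligner, version, options and reference used for controls. Then extract again and see whether the excess survives.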